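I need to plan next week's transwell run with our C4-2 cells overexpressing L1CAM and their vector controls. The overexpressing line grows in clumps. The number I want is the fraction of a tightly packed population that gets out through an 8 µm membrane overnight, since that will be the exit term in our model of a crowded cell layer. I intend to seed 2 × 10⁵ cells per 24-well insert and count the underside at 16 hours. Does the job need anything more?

Stickiness would matter if I wanted to say which cells are more motile. These L1CAM cells cross less than controls in a dense, long assay and more in a sparse, short one, so that claim would need both protocols. But my model asks how many cells leave a crowd, and the dense assay measures exactly that. Whether neighbors or a secreted attractant keep cells on top, their staying belongs in my number. I'll run the dense 16-hour assay with matched controls and report it as exit from a crowded population.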